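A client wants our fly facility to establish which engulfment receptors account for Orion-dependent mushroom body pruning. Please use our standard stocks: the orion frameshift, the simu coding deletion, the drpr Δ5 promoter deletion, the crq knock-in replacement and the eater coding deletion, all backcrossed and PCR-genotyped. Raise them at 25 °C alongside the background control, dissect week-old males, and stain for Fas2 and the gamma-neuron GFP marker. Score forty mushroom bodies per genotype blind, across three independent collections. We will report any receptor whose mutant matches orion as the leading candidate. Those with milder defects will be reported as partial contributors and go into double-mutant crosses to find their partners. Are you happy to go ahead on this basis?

The reporting rule treats the severity of each mutant as the size of that receptor's contribution, which works only if every allele removes its protein. The simu and eater deletions remove coding sequence, and the crq replacement should do likewise, so I am comfortable with those. The orion frameshift is a reasonable benchmark, and since the gene is X-linked, males are simply hemizygous.

Draper is different. Δ5 is routinely treated as a null, but a promoter deletion leaves most of the coding region available, and another start site could still supply some protein in the glia that do the pruning. I don't know that this happens here, but PCR genotyping would confirm the deletion without excluding it. Draper is also the most plausible receptor for Orion. If residual protein softened the phenotype, we would call it a partial contributor and spend months crossing for a partner that might not exist. Blind scoring and three collections would only make that mistake look more convincing.

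Could the age mislead us too? A week gives delayed debris clearance time to catch up, but the client's question concerns the lasting pruning failure seen in orion, so that comparison is fair. Fas2 also labels the α/β lobes, which could hide retained larval branches, but the gamma-neuron GFP distinguishes them. Loss of crq or eater affects hemocytes and general health, though that seems unlikely to mimic such a specific axon defect, and backcrossing deals with most background effects.

I will go ahead with one addition, a drpr allele that disrupts coding sequence shared by all isoforms, backcrossed and scored blind beside Δ5. I'll tell the client that Draper's classification and its double-mutant crosses must wait for that genotype. If it matches orion, Draper is the leading candidate, and if it too is milder, the search for partners is justified.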